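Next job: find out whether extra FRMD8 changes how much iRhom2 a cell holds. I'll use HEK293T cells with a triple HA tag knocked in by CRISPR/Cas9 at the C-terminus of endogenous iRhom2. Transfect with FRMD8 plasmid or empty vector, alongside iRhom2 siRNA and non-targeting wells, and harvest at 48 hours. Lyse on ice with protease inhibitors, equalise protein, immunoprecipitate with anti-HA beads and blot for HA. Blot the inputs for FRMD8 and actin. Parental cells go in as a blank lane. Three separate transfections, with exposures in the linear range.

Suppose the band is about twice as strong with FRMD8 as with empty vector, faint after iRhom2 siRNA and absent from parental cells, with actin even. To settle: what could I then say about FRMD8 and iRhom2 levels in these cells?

I could say that extra FRMD8 raises the steady-state level of endogenously expressed iRhom2 in these cells, by about twofold at 48 hours.

The band is iRhom2, because it needs the knock-in and fades with iRhom2 siRNA. Equal protein going onto the beads, even actin and linear exposures make the intensities comparable, and three separate transfections show that the increase repeats. The gene is under its own promoter, so the FRMD8 plasmid has no co-transfected iRhom2 construct to compete with or boost.

Could the tag have spoiled the protein, so that I am measuring something non-functional? To mislead me, it would have to create a response to FRMD8 that untagged iRhom2 lacks. That is unlikely. Triple HA is only about 30 residues, and it sits at the C-terminus, across the membrane from the cytoplasmic N-terminal region that FRMD8 binds. The same tagged protein is present in both conditions, and a badly folded version would tend to be cleared from the endoplasmic reticulum regardless of FRMD8, which would blunt a difference. My claim also concerns amount, so it does not rest on iRhom2 activity. The tag gives me no reason to change the plan.

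The twofold figure averages over transfected and untransfected cells, and it does not by itself separate slower degradation from greater synthesis. For the write-up: FRMD8 overexpression approximately doubles endogenous HA-tagged iRhom2 in HEK293T cells.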